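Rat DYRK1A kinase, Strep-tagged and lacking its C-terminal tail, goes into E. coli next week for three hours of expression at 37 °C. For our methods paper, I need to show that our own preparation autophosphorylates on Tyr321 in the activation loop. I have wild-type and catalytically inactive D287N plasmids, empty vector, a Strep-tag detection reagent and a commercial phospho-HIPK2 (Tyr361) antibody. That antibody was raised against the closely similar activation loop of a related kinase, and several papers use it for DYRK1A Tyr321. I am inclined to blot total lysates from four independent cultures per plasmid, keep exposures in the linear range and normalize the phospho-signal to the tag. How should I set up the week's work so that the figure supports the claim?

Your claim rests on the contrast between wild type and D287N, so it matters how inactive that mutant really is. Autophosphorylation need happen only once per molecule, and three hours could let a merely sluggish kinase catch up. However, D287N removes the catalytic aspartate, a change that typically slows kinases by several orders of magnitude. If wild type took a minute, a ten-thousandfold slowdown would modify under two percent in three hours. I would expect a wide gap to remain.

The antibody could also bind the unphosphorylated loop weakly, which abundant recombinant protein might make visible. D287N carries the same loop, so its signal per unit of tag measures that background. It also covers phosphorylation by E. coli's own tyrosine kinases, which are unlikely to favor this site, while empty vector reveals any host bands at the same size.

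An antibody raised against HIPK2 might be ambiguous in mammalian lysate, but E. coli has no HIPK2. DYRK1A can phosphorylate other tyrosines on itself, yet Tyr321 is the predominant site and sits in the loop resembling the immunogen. That resemblance suggests the antibody can bind phosphorylated Tyr321, but does it exclude binding elsewhere? You are already relying on its tolerance for a different protein, and overexpression puts enough kinase on the membrane for weaker binding to show. Suppose it recognized another phosphotyrosine. Wild type would still give a band, and D287N would still be blank, because it loses every autophosphorylation site together. Replication and normalization would leave that ambiguity intact.

A Y321F mutant tests the point, since any signal above the D287N background must come from elsewhere. A lost band would be less decisive, because changing the activation loop may also weaken the kinase.

Run the four-culture blots early in the week, but describe them as evidence of tyrosine autophosphorylation. To name the residue, Strep-purify some wild type for tandem mass spectrometry, and start making Y321F if you also want to test the antibody's specificity. Tyr321 is very probably phosphorylated, but I am confident that your present three plasmids and this antibody cannot demonstrate it by blotting alone.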